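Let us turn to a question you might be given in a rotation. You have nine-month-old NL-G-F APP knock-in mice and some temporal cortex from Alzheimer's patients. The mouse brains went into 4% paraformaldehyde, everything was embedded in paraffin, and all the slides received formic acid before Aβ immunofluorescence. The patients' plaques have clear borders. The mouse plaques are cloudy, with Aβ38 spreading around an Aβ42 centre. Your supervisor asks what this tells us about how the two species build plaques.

So far, it tells us very little. Paraformaldehyde followed by formic acid can make knock-in plaques look diffuse and smear or erase their Aβ38 signal, although human plaques tolerate similar handling. Matching protocols does not guarantee matching preservation. For morphology, perfuse with saline and immerse the brain for one day in Bouin's or Davidson's fluid, which gives solid plaques. Keep the formic acid step. The evidence is qualitative, so put one hemisphere from a few mice in paraformaldehyde and image both halves identically. Whatever changes with the fixative cannot be credited to species.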